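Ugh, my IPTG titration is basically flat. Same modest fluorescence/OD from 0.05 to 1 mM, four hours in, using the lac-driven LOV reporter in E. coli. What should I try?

Go lower, since 0.05 mM may already saturate induction or possibly the FMN supply that LOV proteins need to fluoresce. Try 0, 5, 10, 25, 50 and 500 µM IPTG with an empty-vector control, read hourly, and save equal-OD samples for a gel.

- If soluble protein rises but fluorescence plateaus, suspect FMN and use less IPTG or a lower-copy plasmid.
- If uninduced cells are equally bright, the promoter is leaking, so add lacIq.
- If the protein is mostly insoluble, induce at 25 to 30 °C.
- If everything matches empty vector, you're reading autofluorescence. Wash into PBS, replace any glucose in the medium with glycerol, and sequence the construct.

If the response jumps straight from off to on, a lacY mutant such as Tuner titrates more smoothly. If you're using EcFbFP or PpFbFP in minimal medium and fluorescence/OD falls over time, reporter degradation may contribute, so try iLOV, checked aerobically against YFP.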